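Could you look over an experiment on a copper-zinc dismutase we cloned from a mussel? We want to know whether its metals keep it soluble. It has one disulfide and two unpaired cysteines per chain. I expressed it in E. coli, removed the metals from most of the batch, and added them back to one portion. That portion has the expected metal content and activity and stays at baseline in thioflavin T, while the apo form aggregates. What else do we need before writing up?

You first need to learn whether those unpaired cysteines survived. Added copper can oxidize them permanently without affecting either of your quality checks, and that may exaggerate protection. The evidence from human SOD1 is correlational, so test your own enzyme.

Your unstripped leftovers are the key control. Measure their metals, since cells often underfill copper sites. Incubate unstripped, apo and reloaded protein at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. On SDS-PAGE, each labeled cysteine moves the band up. If the reloaded sample shifts less than the unstripped one, look for +32 or +48 Da by intact mass, and try labeling again after reducing it and removing the reductant.

Next, find conditions that aggregate the unstripped enzyme. Start with pH 3 and 1 M guanidine, shaking with a Teflon bead at 37 °C. Run the reloaded sample there, along with a portion stripped again.

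Preserved thiols and restored aggregation after stripping justify crediting the metals. Failing either, publish the unstripped versus apo comparison with actual occupancies.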